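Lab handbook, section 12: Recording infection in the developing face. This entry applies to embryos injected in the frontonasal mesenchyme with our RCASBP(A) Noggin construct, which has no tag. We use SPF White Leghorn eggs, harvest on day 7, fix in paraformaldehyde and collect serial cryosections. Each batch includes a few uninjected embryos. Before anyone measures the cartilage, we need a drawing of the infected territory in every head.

1. Base the drawing on subgroup A envelope. Do not use p19 or p27, because endogenous subgroup E proviruses often produce these Gag proteins in SPF embryos, in patches that pass for infected clones. Embryos from one flock differ, so blank batch controls cannot vouch for an injected head.
2. Incubate sections with chicken anti-A overnight at 4°C, initially at 1:5000, then with fluorescent anti-chicken IgY. Titrate on infected and uninjected heads, as this serum lacks published validation.
3. Include a secondary-only slide, because embryos contain IgY.
4. Include uninjected Gag-positive tissue, whose lack of envelope signal best demonstrates specificity. To find some, stain every fifth section of about eight uninjected heads. Repeat this screen periodically, since flocks turn over every 30–40 weeks.
5. If the serum is unavailable or fails, use an in situ probe for the A-specific parts of gp85, which exploits the same difference.
6. Trace only envelope-positive regions, then check Noggin expression on adjacent sections, because infected cells do not necessarily express the insert.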